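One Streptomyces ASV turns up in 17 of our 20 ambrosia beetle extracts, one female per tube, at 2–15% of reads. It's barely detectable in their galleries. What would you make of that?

My best bet is a real beetle associate, perhaps in the gut or mycangia. Antifungal Streptomyces have been isolated from ambrosia beetles, and gallery reads could be swamped by other bacteria.

The main alternative is contamination, which gives the same pattern because single beetles yield so little DNA. Check your extraction blanks, and whether the ASV tracks batch or rises as DNA yield falls.

If it passes, run targeted qPCR on surface washes, guts, mycangia and galleries, since percentages can hide very different loads. Also plate fresh females on chitin agar with cycloheximide for two to four weeks, and test isolates matching the ASV against the crop fungus and gallery moulds. Sample several galleries and sites, as nestmates aren't independent and one ASV can cover several Streptomyces species.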